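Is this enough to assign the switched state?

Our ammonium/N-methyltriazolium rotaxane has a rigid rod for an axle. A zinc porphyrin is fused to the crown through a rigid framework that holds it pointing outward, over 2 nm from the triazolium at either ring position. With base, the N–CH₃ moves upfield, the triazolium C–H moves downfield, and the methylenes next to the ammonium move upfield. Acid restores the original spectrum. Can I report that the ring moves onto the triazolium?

Best answer: Yes, you can. A porphyrin gives reason to expect a downfield methyl shift when its tether and the thread let it fold back to the vacant triazolium. Shuttling then probably removes shielding that was present in the dication. Your framework keeps the porphyrin out of reach in both states, so that contact cannot form. The upfield change is the ordinary result of shielding by the crown, and your other signals agree with it. Report reversible shuttling and tabulate the three shift changes as you would for a conventional system.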